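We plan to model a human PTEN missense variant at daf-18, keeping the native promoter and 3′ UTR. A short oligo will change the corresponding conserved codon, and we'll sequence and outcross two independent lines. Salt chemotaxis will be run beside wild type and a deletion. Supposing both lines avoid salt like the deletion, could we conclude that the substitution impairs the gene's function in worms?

Best answer: When an engineered allele looks null, ask whether the construction alone could have disabled it. Replacing a whole reading frame can do that even when transcription continues. Human PTEN cDNA between these same flanks mimics a deletion, possibly through poor protein output, although it rescues with GFP::T2A, the unc-54 3′ UTR and a retained cassette.

That ambiguity requires a transplanted coding sequence, and your oligo introduces none. Apart from one codon, you have the worm's own gene, introns included, so wild type already shows that the layout works. Even if the change lowered protein abundance, that would be an effect of your mutation. With two outcrossed lines agreeing, you could conclude that it impairs daf-18 function in this behavior. Keep the native flanks and proceed.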